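A microbiologist naturally expects aminooxyacetate, an inhibitor of a sulfide-making enzyme, to reduce the hydrogen sulfide leaving a culture. Output can rise instead, probably because the compound also disables sulfide-consuming enzymes that use the same cofactor.

A yeast geneticist likewise trusts guanidine to inhibit the chaperone Hsp104. At room temperature, however, the usual dose can halt colony growth, possibly by disturbing sterol synthesis, and so suggest a need for Hsp104 that doesn't exist. In both cases, the outcome depends on something missing from the reagent's label.

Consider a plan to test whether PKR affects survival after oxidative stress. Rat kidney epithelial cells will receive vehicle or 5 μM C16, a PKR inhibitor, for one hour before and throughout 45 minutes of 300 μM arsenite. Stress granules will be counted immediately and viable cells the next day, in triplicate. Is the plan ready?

Here too, every difference caused by a chemical will be charged to one enzyme. Granule assembly, like sulfide consumption or sterol synthesis, is the overlooked process. Its failure would falsely implicate PKR in granule formation and leave any survival difference ambiguous.

The parallels cannot supply the direction, but in these cells it is known. Although arsenite acts chiefly through HRI, this C16 regimen prevents most granules while eIF2α remains fully phosphorylated. HuR and TIA-1 meanwhile enter the cytoplasm, as they do with actinomycin D, and may help keep mRNA dispersed.

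The plan therefore needs a phospho-eIF2α blot and HuR staining after drug alone and drug plus arsenite. A nuclear-to-cytoplasmic HuR ratio below the vehicle value signals relocation. In that event, seek a regimen that inhibits PKR without the shift, or measure survival after genetic depletion.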